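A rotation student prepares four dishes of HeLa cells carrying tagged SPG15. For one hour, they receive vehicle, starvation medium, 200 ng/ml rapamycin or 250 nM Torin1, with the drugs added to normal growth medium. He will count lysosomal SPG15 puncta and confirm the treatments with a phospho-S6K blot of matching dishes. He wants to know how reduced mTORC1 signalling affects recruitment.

Question 1. How should the puncta counts rank?

Starved cells should rank highest and vehicle cells next. Both drugs should fall below vehicle, leaving SPG15 mostly cytosolic.

Question 2. Why might treatments that all suppress mTORC1 have opposite effects?

Starvation sends mTORC1 into the cytosol, whereas the inhibitors detain it on lysosomes. There it may deny AP-5/SPG11/SPG15 access, although such competition has not been established.

Question 3. What should he add?

He should co-stain mTOR and LAMP1 to locate the kinase in each dish. Phospho-S6K falls under all three treatments and hides this difference.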